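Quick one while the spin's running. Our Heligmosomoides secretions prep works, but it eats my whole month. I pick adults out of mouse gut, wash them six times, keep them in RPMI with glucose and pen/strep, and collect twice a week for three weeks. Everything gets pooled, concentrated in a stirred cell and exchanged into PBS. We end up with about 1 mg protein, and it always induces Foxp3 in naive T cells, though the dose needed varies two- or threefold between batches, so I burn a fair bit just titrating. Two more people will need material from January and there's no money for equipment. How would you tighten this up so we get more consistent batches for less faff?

I'd pool several preps into one large lot and titrate it once. Two- or threefold variation is normal for crude secretions, and pooling averages it out. Bank harvests at -80°C from now, concentrate them together, and freeze single-use aliquots, reserving some as a reference for future lots. Run a mycoplasma PCR on each prep before pooling, since pen/strep won't control it and one positive prep would contaminate the lot.

To cut the picking, put opened intestines in a muslin bag over a funnel of warm Hanks' at 37°C for one to two hours and let the adults migrate out. Keep your washes, harvest on a fixed day after infection (day 14 is usual), and culture at about 1,000 worms per 15 mL. Discard the first 24 hours' medium, which carries most of the host protein.

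On the next run, compare a little material from each week. If week three adds little activity, stop at two. Fewer, larger runs will also save time, since feeding extra flasks is quick.

Foxp3 induction comes largely from the TGF-β mimic TGM, so dose by activity. If you can borrow TGF-β reporter cells such as MFB-F11, run threefold dilutions against your reference, then confirm in T cells. Otherwise, five doses from 0.1 to 10 µg/mL in duplicate 200 µL wells use only about 6 µg.

Get the newcomers' estimates now, as any mouse dosing will dominate demand, and have them share harvest days.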